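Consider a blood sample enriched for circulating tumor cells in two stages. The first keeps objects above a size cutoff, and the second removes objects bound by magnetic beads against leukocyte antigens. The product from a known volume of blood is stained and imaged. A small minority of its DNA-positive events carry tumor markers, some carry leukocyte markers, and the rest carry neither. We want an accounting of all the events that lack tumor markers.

An event enters this background by being large enough, escaping the magnet and containing DNA. None of those conditions requires an intact cell. A nucleus without cytoplasm can meet all three, and its lack of surface antigens protects it from depletion.

The DNA-positive, tumor-marker-negative total is therefore

N = B + L + E + M + U,

where the terms denote bare nuclei, leukocytes, erythroblasts, megakaryocytes and unclassified events. Treating N − L as erythroblasts silently sets B to zero. Yet B can approach half of N and be roughly three times E. More surface antibodies cannot recover it, so it needs its own label. The procedure follows from this.

1. Stain what a bare nucleus retains. Fluorescent concanavalin A binds mannose-containing glycans in its envelope. Combine this with a DNA dye, tumor markers, CD45/CD16, glycophorin A, CD41 and brightfield imaging.
2. Such glycans also occur on cell surfaces and internal membranes, so find a concentration and threshold that distinguish purposely isolated nuclei from whole cells. For fixed preparations, try labeling beforehand and check that the distinction holds.
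3. The terms must not overlap. After excluding tumor-marker-positive events, require one class stain above threshold and three below. Concanavalin A gives B, CD45/CD16 gives L, and glycophorin A gives E. Continuous membrane CD41 with appropriate morphology gives M, whereas spots merely indicate platelets. Everything else goes into U.
4. For each count X and input blood volume V, report X/V and X/N.
5. Calculate coverage as 1 − U/N. It can exceed 0.9, so a much lower value calls for checking stains and thresholds before seeking rarer lineages.
6. Inspect B for absence of cytoplasm, and repeat the procedure on healthy blood.

This reasoning does not fix the proportions, which have little data behind them and may shift with the patient, size cutoff, lysis, capture method or depletion strength. It also leaves open how the nuclei arose and whether U contains tumor cells.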